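Glance at the urine volumes and you might declare a concentrated milk drink the better rehydrator. You'd have missed the water that unabsorbed carbohydrate holds in the bowel. Intake minus urine calls that water retained, and counting stool can erase the advantage.

Now take a gland's RNA sequences. A peptide gene can top the table because of reads in its untranslated tail, while very little peptide is produced. Nobody knows why the reads pile up there. What connects these cases is the accounting: we measure a sum and credit one term.

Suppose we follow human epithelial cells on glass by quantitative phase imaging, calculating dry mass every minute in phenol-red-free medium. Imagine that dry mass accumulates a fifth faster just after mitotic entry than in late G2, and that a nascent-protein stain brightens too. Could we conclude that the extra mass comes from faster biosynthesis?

Not yet. Dry mass is our sum, and it includes small solutes, our equivalent of bowel water or tail reads. Animal cells swell as mitosis begins, possibly by importing ions, so we could be overstating synthesis. For your cells and optics that's a suspicion, resting on limited evidence from buoyant mass in lymphoblasts.

There, swelling can supply the extra mass gain even though protein synthesis rises simultaneously. So the brighter stain settles nothing about the slope. Image again with EIPA, trying 10 µM a few hours before mitosis. Check that it stops the swelling, preserves G2 growth and leaves the stain unchanged. If the excess then survives, biosynthesis becomes more plausible. If it disappears, call it swelling-associated and report translation separately.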